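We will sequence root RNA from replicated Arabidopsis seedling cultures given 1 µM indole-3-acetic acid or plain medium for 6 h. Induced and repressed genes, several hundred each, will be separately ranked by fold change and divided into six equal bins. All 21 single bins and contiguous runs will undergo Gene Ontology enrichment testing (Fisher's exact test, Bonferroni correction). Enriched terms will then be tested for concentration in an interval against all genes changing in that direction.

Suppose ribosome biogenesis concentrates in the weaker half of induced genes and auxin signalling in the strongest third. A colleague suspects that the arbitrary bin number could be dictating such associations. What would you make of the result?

The result suggests that auxin signalling genes respond strongly while ribosome biogenesis genes rise modestly. Could choosing six bins have created this? Binning would matter if the patterns were narrow or depended on one boundary, but these span a half and a third of several hundred genes, and testing every contiguous run makes individual boundaries less important. Changing the bin number leaves the ranking untouched, so four or eight bins would recover much the same intervals with slightly shifted edges and P values. Comparison against all induced genes also establishes concentration beyond general enrichment. The association between function and response strength holds, with the interval limits understood as approximate.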